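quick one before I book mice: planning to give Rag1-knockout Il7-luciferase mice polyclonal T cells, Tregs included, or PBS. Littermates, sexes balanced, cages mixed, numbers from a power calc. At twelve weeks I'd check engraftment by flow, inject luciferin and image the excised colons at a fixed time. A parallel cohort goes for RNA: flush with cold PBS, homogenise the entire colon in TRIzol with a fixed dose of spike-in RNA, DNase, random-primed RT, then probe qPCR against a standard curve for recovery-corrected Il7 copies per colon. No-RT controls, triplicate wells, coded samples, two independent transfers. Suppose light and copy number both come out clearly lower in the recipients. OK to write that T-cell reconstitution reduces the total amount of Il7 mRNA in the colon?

The light is the easier signal to fool, so I'll take that first. It depends on luciferin delivery, oxygen, ATP and how much tissue the photons must cross, as well as on reporter expression. A thicker or bloodier colon could look dimmer with no change in Il7. Including Tregs makes transfer colitis much less likely, though it does not guarantee identical tissue. Imaging alone would leave me uneasy, but the qPCR shares none of these optical or metabolic dependencies.

Next I ask whether copy number could fall while the true amount stayed constant. Incoming T cells add RNA while contributing essentially no Il7, which would lower a value expressed per microgram or against a housekeeping gene. You are counting copies per entire colon, so that dilution does not apply, and neither does uneven regional sampling. A more cellular colon might extract less efficiently or inhibit reverse transcription, but the spike-in goes in at homogenisation and should track those losses. Genomic DNA could add signal, which the DNase and no-RT controls address.

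Could the reporter confuse the probe? Depending on the construct, its transcript might share a little Il7 sequence, but an ordinary assay across downstream Il7 exons should not detect it. Both groups also carry the same reporter, so I see no particular reason to expect a false decrease.

That leaves the meaning of the sentence. Fewer copies could reflect less transcription, faster decay or fewer Il7-producing cells, and the T cells might act indirectly through the microbiota or innate lymphoid cells. All of these would still be reductions in total message caused by reconstitution. Mixed cages and littermates make a housing difference an unlikely explanation.

I would go ahead as planned. With engraftment confirmed and both measures clearly lower, I am fairly confident you can write that T-cell reconstitution reduces total colonic Il7 mRNA in these mice at twelve weeks. The risk of an artefact producing that result looks low.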